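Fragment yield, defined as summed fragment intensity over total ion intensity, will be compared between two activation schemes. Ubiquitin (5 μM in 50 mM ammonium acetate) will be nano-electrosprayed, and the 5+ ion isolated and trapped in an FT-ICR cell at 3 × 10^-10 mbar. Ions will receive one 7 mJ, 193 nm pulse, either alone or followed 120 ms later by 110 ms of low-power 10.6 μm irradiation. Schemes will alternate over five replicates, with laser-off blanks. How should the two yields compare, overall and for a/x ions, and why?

I start with what the cell detects, which is ions of distinct m/z rather than broken bonds. Ubiquitin 5+ from ammonium acetate is compact, with many hydrogen bonds and salt bridges and little Coulomb repulsion. A 193 nm photon can cut its backbone while the two pieces stay stuck together. That complex has the precursor's mass and charge, so I would count it as intact protein. At this pressure there is essentially no collisional activation to separate it, and the ions cool radiatively. The complexes should survive the 120 ms delay, after which gentle infrared heating can break the noncovalent contacts and release the fragments.

Could the infrared make fragments by itself and mimic this? Laser-off blanks won't tell me, so I would add an infrared-only measurement. At a power that leaves the precursor intact, that contribution should be small, although residual heat from the UV pulse could assist some cleavage. Slow heating also gives mainly b/y ions and neutral losses, so it would explain a rise in a/x ions poorly. If there were no hidden complexes, I would expect a/x yields to stay flat or fall, with any gain mostly in b/y.

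Could the infrared instead hide the gain by destroying released fragments? Some radical a+1 and x+1 ions may lose hydrogen or side chains, so I would include those forms in the assignments. Cancelling the gain would require extensive secondary fragmentation, which is unlikely at low power, and most products would still count toward the overall yield.

I therefore expect UV followed by infrared to give a clearly higher yield, both overall and for a/x ions. A factor of around two is a rough guess, depending on power and beam overlap. The extra a/x signal should mainly reflect release of fragments that the UV pulse had already created, so UV alone underestimates backbone cleavage in this compact ion.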